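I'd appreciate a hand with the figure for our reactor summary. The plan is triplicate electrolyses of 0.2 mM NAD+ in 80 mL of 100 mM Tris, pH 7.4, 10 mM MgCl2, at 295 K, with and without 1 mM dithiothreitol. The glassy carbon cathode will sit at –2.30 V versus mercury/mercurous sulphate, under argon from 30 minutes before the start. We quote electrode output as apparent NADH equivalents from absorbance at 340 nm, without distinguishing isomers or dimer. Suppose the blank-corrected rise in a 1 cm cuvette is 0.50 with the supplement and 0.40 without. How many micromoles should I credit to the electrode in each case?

If the summary figure turned out to be wrong despite good blanks, the likeliest hidden step would be something producing absorbance only when NAD+ and the supplement are together. Dithiothreitol is a reductant, so it could seem to deserve credit for the extra 0.10. That would require about 16 µM of NADH-like product, or 8% of your NAD+. However, thiols do not transfer hydride to NAD+ at a useful rate without a catalyst. They can form reversible adducts absorbing in this region, but these are weak, and little of the 1 mM thiol is ionised at pH 7.4. Oxidised dithiothreitol absorbs mainly near 280 nm. None of these should approach 0.10, and a steady reading during the argon purge would confirm that at no extra cost.

The other candidate is hydrogen evolution raising the pH enough to precipitate magnesium hydroxide, which would scatter light. Your buffer holds roughly 7 mmol of protonated Tris, so exhausting it would take over 600 coulombs of uncompensated base production, against about 3 coulombs to reduce all the NAD+. Some deposit at the cathode is possible, but bulk turbidity is unlikely in an ordinary run, and would show as a raised baseline beyond 400 nm. Dimer and isomers do not undermine the figure, because your definition already includes them.

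Using 6,220 per molar per centimetre, rises of 0.50 and 0.40 correspond to 80 and 64 µM. In 80 mL, you should credit the electrode with about 6.4 µmol of apparent NADH equivalents with dithiothreitol and 5.1 µmol without. These are 40% and 32% of the 16 µmol of NAD+ supplied, and no deduction for the supplement is needed.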